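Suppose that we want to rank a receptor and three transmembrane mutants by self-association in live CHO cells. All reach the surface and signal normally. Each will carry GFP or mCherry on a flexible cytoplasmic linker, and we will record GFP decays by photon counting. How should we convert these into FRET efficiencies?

The conversion needs an input that is easy to take as known: the unquenched lifetime. Whenever an input is assumed wrongly, whatever remains adjustable makes up the difference. A crystallographer who models zinc in a site holding manganese can get a respectable fit, with the occupancy falling to compensate.

Here efficiency does the compensating. A mutant quenched from 2.8 to 2.4 ns has 14% FRET, but against a wild-type baseline of 2.4 ns it would seem not to associate.

A distant substitution can shift donor-only lifetime by as much as FRET does, despite normal trafficking and signalling. Why, and how often, is unknown. Set up eight transfections every session, each receptor as donor alone and with its matching acceptor, plus a non-interacting membrane control. Using the same compartment and settings, calculate E = 1 − τDA/τD from each receptor's own pair of amplitude-weighted lifetimes.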